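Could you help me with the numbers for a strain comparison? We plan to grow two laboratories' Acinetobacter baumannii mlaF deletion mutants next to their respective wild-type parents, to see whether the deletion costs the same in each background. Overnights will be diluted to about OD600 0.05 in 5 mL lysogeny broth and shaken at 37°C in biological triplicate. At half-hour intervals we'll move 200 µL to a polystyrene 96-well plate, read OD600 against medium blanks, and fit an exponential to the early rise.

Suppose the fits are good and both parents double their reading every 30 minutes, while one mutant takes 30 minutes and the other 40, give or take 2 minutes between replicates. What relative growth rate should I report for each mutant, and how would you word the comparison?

The exponential growth rate is ln 2 divided by the doubling time, giving 1.39 per hour for 30 minutes and 1.04 per hour for 40 minutes. Relative rate is therefore the parent's doubling time divided by the mutant's.

One concern is that an envelope mutant might scatter light differently because of altered size, shape or debris. A constant difference in optical density per cell changes only the intercept of the fit. To explain this gap, the difference would have to keep developing: over two hours, the parent's reading rises 16-fold and the slower mutant's 8-fold, so its relative signal per cell would have to halve along a smooth exponential. That is unlikely, and swelling or accumulating debris would tend to hide a deficit.

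Sampling also removes liquid, about 1.2 mL over six readings, which could alter aeration. However, all strains lose the same volume, and dilute, shaken cultures are unlikely to be limited by oxygen.

The values to report are 1.00 and 0.75. Treating the 2 minutes as a standard deviation for every strain gives rough standard errors of 0.05 and 0.04, respectively. Suitable wording would be: "In LB at 37°C, one ΔmlaF mutant grew at a rate indistinguishable from its parent's (relative rate 1.00), whereas the other grew 25% more slowly (0.75; doubling time 40 versus 30 minutes), as measured by OD600." The growth cost thus differs between the two strain pairs. Attributing that to the parental background, as opposed to a secondary mutation in one mutant, would require complementation or sequencing.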